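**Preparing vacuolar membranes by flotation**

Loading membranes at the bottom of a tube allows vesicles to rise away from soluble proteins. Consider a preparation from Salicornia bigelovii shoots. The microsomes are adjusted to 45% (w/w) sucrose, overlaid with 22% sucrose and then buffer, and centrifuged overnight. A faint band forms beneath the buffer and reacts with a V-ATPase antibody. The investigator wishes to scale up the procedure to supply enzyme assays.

The 22% overlay has a density of only 1.09 g/mL, and vesicles cannot float through a solution lighter than themselves. Tonoplast from these shoots bands at roughly 1.11–1.13 g/mL, equivalent to 26–31% sucrose. Most should therefore stop beneath the overlay, and scaling up would preserve that loss.

The overlay must be chosen from a measured density. Centrifuge microsomes on a continuous 20–45% sucrose gradient at 100,000 × g for about 14 hours at 4°C. Take twelve fractions, read each by refractometry, and blot for V-ATPase, plasma membrane H⁺-ATPase and thylakoid PsbA. Then cover the bottom load with one layer slightly denser than the tonoplast peak and another slightly lighter. A peak spanning 26–31%, for example, suggests 33% beneath 24%, with collection at their boundary.

Determine what proportion of the total V-ATPase reaches that boundary, and check for endoplasmic reticulum and mitochondria. The quoted range is an estimate from fraction positions in one species, so local measurements take precedence.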